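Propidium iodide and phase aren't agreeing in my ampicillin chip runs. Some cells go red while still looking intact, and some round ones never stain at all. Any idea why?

Both patterns are expected, because phase shows shape and density, while propidium iodide (PI) reports whether the inner membrane has been breached.

- Red cells that look intact have most likely lost membrane integrity while the wall holds their shape. They should stop elongating and often fade in phase. If they were red before ampicillin, suspect loading damage. If they appear in a no-drug lane, reduce the light exposure or dye.
- Round, unstained cells that remain phase-dark are probably intact spheroplasts, which exclude PI and may regrow after washout. Some may instead be bulges pulled off by the flow, which can persist without growing and say little about the parent's survival.
- Round, unstained objects that are pale are probably ghosts or vesicles without DNA. Bursting can expel the nucleoid, and flow removes it, so any red signal may fall between frames.

The quickest check is to follow a dozen of each backwards through your movies, looking for a sudden loss of contrast or separation from a cell body. Next run, keep PI in all media at about 1 to 5 μM and image every minute or so. Finish with 70% ethanol plus PI, if the chip tolerates it. Round cells that then stain were excluding the dye, while an unstained region suggests poor delivery.

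If it's still ambiguous, use cytoplasmic GFP, whose sudden loss marks rupture even when the DNA escapes. Score bulging, bulge detachment, contrast loss and PI entry as separate events, and judge survival by regrowth.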